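Biological off switches usually behave like dimmers, and a good detector sees the remaining glow. Plant researchers, for instance, can put a false starting point in a messenger RNA to divert ribosomes from the real one. Some protein gets made anyway, probably by ribosomes that miss the diversion. Anyone using that resting state as zero would set zero too high.

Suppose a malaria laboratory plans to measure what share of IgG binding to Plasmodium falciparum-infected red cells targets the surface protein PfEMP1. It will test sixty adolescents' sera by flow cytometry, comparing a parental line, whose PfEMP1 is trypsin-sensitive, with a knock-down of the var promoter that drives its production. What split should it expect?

Here too the reference is only dimmed, so its residue will be counted as something else. The promoter replaces the false start, and antibodies are the detector. Expect binding to fall by roughly two-thirds, but about half of what stays probably targets leftover PfEMP1. Other antigens would receive double their due.

A better reference should put PfEMP1 nearer 80–90%. Use a matched line lacking the transport protein SBP1, or shave the knock-down with 10 µg/mL TPCK-trypsin for 15 minutes at 37 °C, then add inhibitor and wash. Although trypsin sounds indiscriminate, the neighbouring RIFIN antigens reportedly resist this dose, while succumbing at 1 mg/mL. With background-corrected signals P for untreated parent and T for the new reference, estimate PfEMP1's share as (P − T)/P.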